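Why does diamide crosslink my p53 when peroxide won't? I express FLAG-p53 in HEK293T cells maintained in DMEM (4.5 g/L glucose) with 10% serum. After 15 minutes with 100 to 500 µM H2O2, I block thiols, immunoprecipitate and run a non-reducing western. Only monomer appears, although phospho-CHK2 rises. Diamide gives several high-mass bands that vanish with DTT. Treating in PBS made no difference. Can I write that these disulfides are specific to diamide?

Not yet. First grow the cells in low-glucose DMEM (1 g/L), and add the peroxide in that medium too. In HEK293T cells, this can take p53 complexes from nearly invisible to roughly the diamide level.

Abundant glucose probably sustains the NADPH that thioredoxin and glutathione systems use to remove disulfides as they form. Your PBS test argues against scavenging by the medium, but a last-minute buffer swap does not undo high-glucose culture.

Nobody has pinned down the adaptation time, so try both overnight and several days. Keep high-glucose plates alongside, with untreated controls in each medium in case glucose limitation itself causes oxidation. Sample early, and retain 200 µM diamide for 15 minutes as your positive control. Block and immunoprecipitate as before, then look for peroxide-induced bands that collapse with DTT.

The evidence is limited to overexpressed, tagged p53 in this line, and the NADPH explanation is untested. Let your own paired cultures decide the claim, and state their glucose concentrations.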